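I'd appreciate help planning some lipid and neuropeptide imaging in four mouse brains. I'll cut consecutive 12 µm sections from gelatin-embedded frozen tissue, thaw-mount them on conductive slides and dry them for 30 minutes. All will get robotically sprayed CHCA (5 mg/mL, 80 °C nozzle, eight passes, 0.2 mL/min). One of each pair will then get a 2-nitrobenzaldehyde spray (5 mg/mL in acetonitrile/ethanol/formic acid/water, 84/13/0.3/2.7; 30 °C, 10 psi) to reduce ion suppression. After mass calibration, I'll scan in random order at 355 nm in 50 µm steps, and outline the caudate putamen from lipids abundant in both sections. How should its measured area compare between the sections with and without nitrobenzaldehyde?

An outline in MALDI imaging depends on where the lipid pattern changes between neighbouring structures. Nitrobenzaldehyde is activated by the laser within each sampled spot, so it changes ion yield locally, and lipids abundant in both sections should mark the same border.

The extra spray could in principle rewet the tissue and move lipids. However, a fine, mostly acetonitrile mist dries quickly, so any spreading is probably on the order of tens of micrometres, about a pixel or less. The caudate putamen is roughly 2–3 mm across, and slight blurring softens its edge while barely moving the midpoint of the transition. Appreciable enlargement would take pooling solvent, which is unlikely with normal robotic spraying. The anatomy also changes very little over 12 µm.

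Expect essentially the same area with and without nitrobenzaldehyde, with pairs differing by roughly a few percent from mounting and outlining. Use the same ions and place each border halfway between that section's inside and outside intensities, then compare the areas as four pairs.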